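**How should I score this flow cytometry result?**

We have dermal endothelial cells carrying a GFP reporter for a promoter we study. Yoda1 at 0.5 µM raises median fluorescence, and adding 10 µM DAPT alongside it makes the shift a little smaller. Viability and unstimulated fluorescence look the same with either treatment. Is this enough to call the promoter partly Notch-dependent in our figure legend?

**Best answer**

You need two more checks. Your cytometer reads the end of a chain that begins with calcium entry, and 10 µM DAPT can reduce Yoda1-evoked entry by something like 30%. A calcium-sensitive promoter could dim without using Notch, even with normal viability and basal fluorescence. Support for that figure is slim, so test your line.

First, record calcium in sister wells with identical drug doses and timing. Use 2 µM fura-2-AM for an hour, a 30-minute wash and a 60-second baseline before Yoda1. Take the area under the baseline-subtracted 340/380 trace over a set window including the sustained rise, and subtract the matching unstimulated area. Your loss is 1 − (area with drug / area with vehicle). Don't deduct it from the GFP loss, since the relationship may be nonlinear.

Second, rerun the cytometry with 5 µM GI254023X to inhibit ADAM10, confirming that Notch1 cleavage falls and calcium does not. A smaller shift then supports the pathway, and calcium-checked NOTCH1 knockdown can identify the receptor.

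For now, write that DAPT modestly reduced reporter induction and that lower calcium entry could account for it.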